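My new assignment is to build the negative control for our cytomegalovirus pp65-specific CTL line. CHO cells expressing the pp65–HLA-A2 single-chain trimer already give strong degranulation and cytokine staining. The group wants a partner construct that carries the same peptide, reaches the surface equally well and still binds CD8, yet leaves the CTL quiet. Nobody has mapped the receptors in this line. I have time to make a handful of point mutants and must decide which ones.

Most people would start with K66A, since it disrupts many A2-restricted TCRs. But that reputation comes from other peptides, and my CTL may fire even on a weakened ligand. K66A can also reduce surface trimer despite the tether, leaving me with a control that is both active and underexpressed.

My lead candidate will be V152E, in the α2 helix, counting from the mature heavy chain. It can abolish recognition where other helix substitutions fall short. Its record extends to very few specificities, so I still have to test it.

I will put V152E and a few other helix changes into separate pp65 trimers, because an irrelevant peptide would leave no recognition to lose. After transient transfection and three hours with the CTL, a mutant passes only if CD107a, IFN-γ and TNF all equal the untransfected background. I will then repeat the assay on bright stable clones matched to wild type for HLA-A2.

Finally, I will check CD8 function by placing the mutation in a nonstimulatory trimer. Coexpressed with a little wild-type agonist, it should boost the response.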